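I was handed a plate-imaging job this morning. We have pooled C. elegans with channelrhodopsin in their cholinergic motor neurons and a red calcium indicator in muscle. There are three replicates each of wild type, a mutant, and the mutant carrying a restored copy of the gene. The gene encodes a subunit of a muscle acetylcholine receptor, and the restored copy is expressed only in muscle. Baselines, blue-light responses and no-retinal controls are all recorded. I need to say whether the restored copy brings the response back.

Can I trust peak height? It misleads when vesicle loading or priming is impaired, probably because muscle compensates by becoming more excitable. Then I would need two minutes of stimulation and the decline of the peak-normalised trace. But both this lesion and its repair are in the muscle receptor, so there is no vesicle shortage to unmask. Receptor defects give smaller responses, and normalising would erase that difference. I will subtract the blue-light offset, check that the no-retinal traces are flat, and compare peak ΔF/F₀ across the three strains as usual.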